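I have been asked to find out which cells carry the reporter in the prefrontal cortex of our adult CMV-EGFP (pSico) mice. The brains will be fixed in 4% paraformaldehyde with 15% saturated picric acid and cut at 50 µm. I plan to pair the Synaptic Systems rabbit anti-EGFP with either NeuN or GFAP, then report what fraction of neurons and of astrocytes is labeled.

Each cell I count will be one in which antibody has reached EGFP and bound it, so my fractions depend on the staining as well as on expression. In this tissue, routine staining makes many neurons bright and leaves astrocytes faint, even after long exposure to Triton. Heating brings the astrocytes up strongly. Without it, I could admire the neurons and wrongly report a mainly neuronal line.

I'll block the floating sections for 12 hours at 4°C in 0.1 M phosphate buffer with 0.4% Triton X-100 and 10% heat-inactivated horse serum. Then comes the step that matters most: 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine. Primaries from different hosts follow at 1:1,000 for 12 hours at 4°C, then washes and fluorescent secondaries.

I also need transgene-negative sections, heated, co-stained and imaged identically, to reveal background and GFAP crossover. Astrocytes may still contain less EGFP than neurons, so I'll report only whether they are labeled. My astrocyte fraction will come from heated sections, counting cells brighter than that control.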